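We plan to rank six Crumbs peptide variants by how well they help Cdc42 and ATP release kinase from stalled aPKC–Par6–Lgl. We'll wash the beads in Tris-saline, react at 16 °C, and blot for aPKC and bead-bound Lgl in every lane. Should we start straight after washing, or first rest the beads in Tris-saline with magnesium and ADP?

Uneven bead recovery is the usual worry, but your Lgl signal corrects for that. I'd look instead at the assumption that a complex leaves a separation as it entered. Weak associations give way during such steps. Two proteins held by opposite charges, for instance, can part on a gel filtration column and seem never to have bound.

Your vulnerable component is the ADP left by the last phosphate transfer. Washing probably removes it, letting ATP skip the exchange that the regulators are thought to control. Good and poor peptides would then look alike.

Take the second route, because regulation is masked until you restore the nucleotide. Preload with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only release stops falling. Without washing again, add 100 µM ATP, Cdc42 with GTPγS, and each peptide, keeping the ADP-to-ATP ratio identical throughout.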